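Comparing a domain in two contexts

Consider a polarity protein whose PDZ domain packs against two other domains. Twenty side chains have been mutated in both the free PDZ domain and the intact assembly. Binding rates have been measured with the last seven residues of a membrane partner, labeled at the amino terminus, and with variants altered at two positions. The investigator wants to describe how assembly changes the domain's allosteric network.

An account built directly on the largest differences could credit the neighboring domains with effects that also depend on the probe. Peptide and dye are parts of the complex being measured. A strong coupling far from the pocket may be lost when the peptide is lengthened, and the free and assembled domains may then look much more similar. Neither matching affinities nor recurrence at the second ligand position excludes this. A longer ligand thus belongs in the main experiment.

First, extend the peptide along the partner's own sequence, for example to sixteen residues, and measure the same mutations in both constructs. If protein is scarce, restrict the work to the cycles you will interpret and several with couplings near zero.

Second, inspect the kinetics. One peptide may resolve two conformations while the other gives a single phase. Form Kd = koff/kon only from rates belonging to one conformation, and report which.

Third, find each coupling from RT ln[(Kp × Kl)/(Kw × Kpl)]. Here Kw is the unmutated pair's dissociation constant, and Kp, Kl and Kpl apply when protein, ligand or both are mutated. Declare the convention that negative values indicate more than additive loss of binding.

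Fourth, subtract free-domain from assembly couplings for each ligand, propagating errors and replicating several full cycles. Even careful work leaves differences under about 0.2–0.3 kcal/mol doubtful.

Finally, compare ligands. Differences that survive support an influence of the neighbors across the peptides tested. Those that disappear should be described as particular to one complex. If only one peptide was used, state its length and label in the conclusion and make no residue-level claims of rewiring.

The evidence for length effects is narrow, so their size and direction must be measured in each system. Nor is the longer peptide's map necessarily the true one. Extension also displaces the dye, and competition with unlabeled peptides of both lengths can distinguish these causes.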